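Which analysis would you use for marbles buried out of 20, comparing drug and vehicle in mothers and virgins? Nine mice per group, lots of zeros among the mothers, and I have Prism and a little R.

I'd use a beta-binomial regression in R, with treatment, maternal status and their interaction. It respects the limits of 0 and 20 and allows for mice varying more than a simple binomial predicts. Lots of zeros in a low-scoring group don't usually require a zero-inflated model.

With one row per mouse and the glmmTMB and emmeans packages loaded, run:

fit <- glmmTMB(cbind(buried, 20 - buried) ~ treatment * status, family = betabinomial(), data = d)

Then summary(fit) gives the interaction test, and summary(pairs(emmeans(fit, ~ treatment | status, type = "response")), infer = TRUE) gives the drug effect in each group as an odds ratio with its confidence interval. Only the interaction tests whether mothers and virgins respond differently, and nine per group gives it limited power.

If a group is entirely zeros, the estimates will be unreliable. In that case, or if you prefer Prism, run exact Mann-Whitney tests of drug against vehicle within mothers and within virgins, with Holm correction for the two comparisons. This is defensible but doesn't test the interaction. I'd avoid ordinary two-way ANOVA with so many zeros.

Plot every mouse with group medians, and look at the vehicle mothers first. If they already bury almost nothing, no analysis can detect a reduction, so report a floor effect rather than concluding that the drug fails in mothers. If their pups were in the test cage, that is the likely cause, since it can nearly abolish burying. Before repeating the experiment, check that a few vehicle mothers score well above zero after 30 minutes apart from their litters.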